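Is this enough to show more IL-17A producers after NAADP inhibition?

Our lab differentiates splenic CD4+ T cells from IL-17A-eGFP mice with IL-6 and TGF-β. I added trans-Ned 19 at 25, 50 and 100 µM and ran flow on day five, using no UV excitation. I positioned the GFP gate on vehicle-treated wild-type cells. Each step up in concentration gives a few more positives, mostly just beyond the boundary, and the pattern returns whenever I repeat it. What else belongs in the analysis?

Your negative control never received trans-Ned 19, while the samples gaining positives did. This compound can brighten the GFP channel without UV excitation, nudging nonproducers just over the boundary on every repeat. Only one laboratory's evidence supports this, so measure the effect on your cytometer.

Culture wild-type cells at 25, 50 and 100 µM as well as in vehicle, with the same cytokines, duration and handling. Give every concentration its own gate at the wild-type 99.5th percentile, and judge reporters solely against their matching gate. This is the change that matters most.

To cross-check, call the proportion of treated wild-type cells inside your old gate f. Your old reporter proportion, p, corrects to approximately (p − f)/(1 − f), assuming real producers lie inside that gate. Both estimates should be similar.

Real induction can coexist with background. Verify what remains by ELISA and with BZ194, another antagonist, at roughly ten times the concentration. Add a proliferation dye too, because you should expect slower division at 50 µM and arrest at 100 µM.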